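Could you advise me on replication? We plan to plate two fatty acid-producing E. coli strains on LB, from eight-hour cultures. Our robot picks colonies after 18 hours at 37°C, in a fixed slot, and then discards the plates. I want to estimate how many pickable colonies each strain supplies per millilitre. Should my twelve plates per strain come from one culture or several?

Scoring stressed strains at one shared time can be misleading, since anything that starts late is recorded as never starting. Fatty acid producers can keep forming colonies for about five days, probably because injured cells resume growth unevenly, and the slower strain may be the more viable. A survival comparison would therefore need recounts until each strain levelled off.

For that error to arise, though, late colonies must belong to the quantity you want. Your robot discards the plates at 18 hours, so they could never be picked. The count at that hour is the right measurement.

Use four independent cultures per strain, each at three dilutions, so that your estimate includes variation between cultures. Count pickable colonies at 18 hours, divide by the volume plated and the dilution fraction, and report the mean and spread.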